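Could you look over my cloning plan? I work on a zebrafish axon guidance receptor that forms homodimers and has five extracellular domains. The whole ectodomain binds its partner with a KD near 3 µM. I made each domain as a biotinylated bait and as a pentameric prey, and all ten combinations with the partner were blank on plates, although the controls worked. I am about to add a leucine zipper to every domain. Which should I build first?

Hold off on the zippers and put your five existing baits through surface plasmon resonance. A piece of a homodimer can be blank both ways on plates and still bind normally on a chip. Nobody knows how often, so test yours directly.

Capture the domains, whole ectodomain and tag-only reference at equal molar amounts on streptavidin. Inject freshly gel-filtered monomeric partner from 0.3 to 30 µM. A domain showing specific, saturable binding with roughly the whole ectodomain's KD carries the main site. If none binds, check folding and oligomeric state, then start cloning.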